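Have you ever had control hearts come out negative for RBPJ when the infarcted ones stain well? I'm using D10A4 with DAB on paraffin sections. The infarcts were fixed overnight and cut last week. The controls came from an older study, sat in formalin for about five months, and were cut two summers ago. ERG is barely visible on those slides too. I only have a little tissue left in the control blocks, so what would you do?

Your controls have most likely lost detectable antigen through handling. ERG should be strong in endothelial nuclei of any heart, so these slides can't tell you that RBPJ rises after infarction. Two years of storage as cut sections and five months in formalin could each do this. Recutting fixes the first, while stronger retrieval may partly reverse the second.

Before touching the blocks, I'd look at remote myocardium in your infarcted hearts. It gives you an identically processed comparison, although it isn't truly normal. Use spare sections from those hearts to check that both antibodies work with Tris-EDTA at pH 9.

Then have four to six 4 µm sections cut from one control block onto charged slides, with minimal trimming, and stain them that week. Start with ERG, comparing your usual retrieval against pH 9 for 30 to 40 minutes at 95 to 98°C. Include an old control slide and a recent infarct under your usual conditions. If recutting alone restores ERG, storage was the main problem. If it also needs stronger retrieval, fixation contributed. Bake the slides for an hour at 60°C beforehand to help them survive.

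Once ERG looks good, try RBPJ on the remaining sections with overnight primary at 4°C and polymer HRP detection. Keep DAB time identical across slides, and save one section for a no-primary control. If ERG stays weak, try one pressure cooker retrieval, then stop spending tissue.

Even if staining returns, I wouldn't quantify against these controls, because ERG recovery doesn't guarantee equal RBPJ recovery. For that comparison, collect or borrow a few age-matched hearts, ideally shams, fixed overnight and cut alongside the infarcts.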